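A measurement that responds to several things will exaggerate whichever one we name it after. Take the dye Congo red, whose disappearance from a bacterial culture is used to gauge the sticky polysaccharides that bind it. Gentamicin, an antibiotic often included in the broth, can precipitate the dye by itself, making the bacteria seem more productive.

Or take "free" cysteine in cell extracts. A chemical added to stabilize this amino acid also captures cysteine that had been reversibly tied up with pyruvate, so a real shortage can go unnoticed. In both assays, a second source has joined the count.

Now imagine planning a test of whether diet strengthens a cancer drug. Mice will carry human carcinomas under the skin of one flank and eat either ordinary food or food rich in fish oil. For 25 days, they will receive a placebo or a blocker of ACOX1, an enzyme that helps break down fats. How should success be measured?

The habitual choice is tumor size, another reading with more than one source, and so another in which gains can cover losses. Cancer cells are the polysaccharide or free cysteine of this experiment. Liquid, dead tissue and possibly connective tissue could supply the excess, making a useful drug appear idle. The first two problems can be tackled by leaving out an additive. Here, dropping the oil or drug would abolish the experiment, so the measurement must become more selective.

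Although evidence is still sparse, blocking ACOX1 on a fish-oil diet can deplete cancer cells without measurably shrinking tumors, apparently because fluid, dead tissue and perhaps connective tissue occupy the space. Decide in advance to judge success by living cancer, with size and weight secondary. Drain and weigh each tumor, then stain at least three evenly spaced, complete slices for pan-keratin, which marks carcinoma cells. Without knowing the treatment, measure the share of tissue occupied by intact, stained cells outside dead regions. Multiply that share by drained weight, and test whether the drug's effect differs between diets.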